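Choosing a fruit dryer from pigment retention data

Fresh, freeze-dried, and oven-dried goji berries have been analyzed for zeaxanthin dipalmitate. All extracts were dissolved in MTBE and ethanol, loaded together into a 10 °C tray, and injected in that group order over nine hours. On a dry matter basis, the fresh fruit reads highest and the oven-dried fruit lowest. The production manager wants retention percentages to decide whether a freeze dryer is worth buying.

Likely fault: Waiting time may be masquerading as drying damage. Chilled extracts can lose around a tenth of this ester's signal hourly, probably through crystallization, which penalizes the groups injected last.

Remedy: Rerun freshly dissolved extracts in random order at 20 °C, using 0.1–0.2% butylated hydroxytoluene against oxidation. Beforehand, confirm that hourly injections of the richest extract stay level for nine hours. Do not correct the old areas with an assumed rate, because yours may differ.

Decision: Using only the new values, calculate retention as 100 × dried content / fresh content, both per gram of dry matter.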